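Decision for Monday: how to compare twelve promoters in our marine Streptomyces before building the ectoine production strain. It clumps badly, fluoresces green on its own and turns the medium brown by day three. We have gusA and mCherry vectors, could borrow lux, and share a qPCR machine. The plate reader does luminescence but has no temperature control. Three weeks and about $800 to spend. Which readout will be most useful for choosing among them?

Use gusA, assayed in lysates of washed mycelium and normalized to total protein. Washing removes most of the brown pigment, protein sidesteps unreliable OD readings from clumps, and a colorimetric assay avoids the autofluorescence.

Keep the integration site and ribosome binding site identical, and include promoterless and ermE* controls. Grow three exconjugants per promoter in your production medium at its intended salinity, with springs, and sample in early growth, in late growth and at your expected harvest time. Even nominally constitutive promoters may differ in when they start and fade, so compare timing as well as strength. Freeze the washed pellets, then sonicate and assay them together with about 1 mM p-nitrophenyl glucuronide at pH 7. Incubate at 37 °C in a water bath or incubator, stop with sodium carbonate at two or three times to check linearity, and read at 405 to 415 nm against lysate blanks without substrate. Reagents should fit comfortably within $800.

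Cloning and conjugation will take most of your three weeks, so test wild-type lysate for background activity right away. If it's high, mCherry in cleared lysates is the fallback. Lux is better for time courses, but pigment and drifting temperature would distort your ranking. Save qPCR for checking ect transcription in the finished strains.

Carry a strong and a medium promoter forward, since the strongest may not give the most ectoine.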